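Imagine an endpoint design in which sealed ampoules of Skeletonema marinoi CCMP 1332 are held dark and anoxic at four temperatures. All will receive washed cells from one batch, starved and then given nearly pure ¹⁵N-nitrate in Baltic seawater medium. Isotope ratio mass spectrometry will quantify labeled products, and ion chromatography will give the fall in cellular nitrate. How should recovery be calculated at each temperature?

Let the cells consume an amount D from a well-mixed store with constant ¹⁵N fraction f. A product receiving P moles of that nitrogen contains L = fP moles of label. Complete recovery means ΣP = D, so ΣL/D equals only f.

This diatom's store can be just half labeled after starvation and reloading, making complete conversion appear half complete. Rearranging gives P = L/f, and therefore recovery = ΣL/(fD).

Measure f as stored ¹⁵N-nitrate over total stored nitrate in three washed samples taken at sealing, and use it in this expression at all four temperatures.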